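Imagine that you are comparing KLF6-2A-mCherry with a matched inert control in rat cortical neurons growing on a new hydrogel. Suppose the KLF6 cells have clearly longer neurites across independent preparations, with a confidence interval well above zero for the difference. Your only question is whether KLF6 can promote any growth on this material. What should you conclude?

You may remember that KLF6 linked to mCherry in this way promotes less growth in rat cortical neurons than the untagged gene does. That matters when a result is negative, or when you want the full size of the effect. In those cases you need untagged KLF6 with a separate reporter.

But look at our question. We want only a yes or no, and the construct already clearly beats its control. Any lost activity would just understate the benefit. So accept the result, and conclude that KLF6 promotes growth on this hydrogel.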